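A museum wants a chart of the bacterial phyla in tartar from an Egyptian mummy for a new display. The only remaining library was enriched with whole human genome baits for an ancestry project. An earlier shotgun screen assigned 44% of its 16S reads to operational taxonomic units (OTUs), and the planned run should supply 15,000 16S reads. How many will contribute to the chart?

Most people would multiply 15,000 by 0.44. But reads pass two filters, 16S alignment and OTU assignment, and capture can halve passage through the second without reducing the first. This happens even when human fragments lengthen and human content stays under 1%.

For N aligned reads and shotgun assignment rate p, define r as the captured rate divided by p. Assigned reads then equal N × p × r. Taking r = 0.5 gives 3,300, which should preserve broad phylum proportions. That factor rests on limited evidence, so check it with a shallow run processed like the screen.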